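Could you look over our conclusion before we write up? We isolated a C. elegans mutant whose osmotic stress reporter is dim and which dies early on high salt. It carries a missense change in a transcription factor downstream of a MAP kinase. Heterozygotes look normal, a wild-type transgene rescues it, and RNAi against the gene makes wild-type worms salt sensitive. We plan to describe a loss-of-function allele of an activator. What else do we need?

Writing now could get both the allele's class and the protein's default activity backward. A signal-controlled factor stuck repressing can also be recessive, rescuable and salt sensitive. First, perform RNAi in the mutant itself, alongside wild type and empty-vector controls. Verify knockdown, and score fluorescence separately from survival. If the mutant brightens, its protein is actively causing the defect, although survival should recover only toward the null level. Then establish the normal role by measuring endogenous targets in nulls and wild type, with and without salt. Meanwhile, call it a recessive missense allele.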